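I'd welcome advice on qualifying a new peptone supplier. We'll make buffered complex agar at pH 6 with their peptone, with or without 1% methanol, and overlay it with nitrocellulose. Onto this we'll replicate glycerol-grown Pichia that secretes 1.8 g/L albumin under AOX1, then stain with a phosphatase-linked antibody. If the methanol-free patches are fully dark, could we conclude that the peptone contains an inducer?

That inference requires the system to be silent until something activates it, and nobody has measured the silence. A large reduction in activity can go unnoticed when abundance makes up for it. For example, a binding motif with a supposedly disabling mutation can still block a protein completely when tethered to it, probably because its local concentration is so high.

Your uninduced promoter is the weakened element. The compensation probably comes from a very productive strain, hours of capture on the membrane and a stain that soon reaches its maximum. Slight derepression after leaving glycerol could then have you blaming an innocent ingredient.

You couldn't draw that conclusion. Strong secretors on ordinary buffered complex agar can look the same at 0 and 1% methanol. Support for this is limited, but it should be your starting expectation. Test the peptone with a weak secretor, whose staining should rise between about 0.05 and 0.2% methanol. Run old and new peptones in parallel, with an empty-vector strain defining background, and house the methanol-free plates away from vapor. Suspect the new peptone only if it raises the weak strain's methanol-free signal above that on the old.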